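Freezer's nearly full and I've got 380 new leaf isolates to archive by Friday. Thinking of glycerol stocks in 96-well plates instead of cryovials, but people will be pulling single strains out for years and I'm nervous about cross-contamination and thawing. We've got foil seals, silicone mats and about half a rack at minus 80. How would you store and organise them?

I'd use plates, with a master set that stays shut and a working set for picking. Your 380 isolates fit in four plates, but use five per set to leave scattered blank wells that reveal contamination. Ten shallow plates should fit in half a rack, though check first.

Grow the isolates from purified colonies in deep-well blocks, starting now because leaf isolates can need two or three days. Mix 75 µL of culture with 75 µL of sterile 40% glycerol in polypropylene plates. Roll freezer-rated foil down firmly before freezing and add a lid. I'd skip the mats, which can loosen in the cold and carry material between wells when lifted.

To retrieve a strain, keep the working plate on dry ice, wipe the foil with ethanol, pierce that one well and scrape with a sterile tip. Patch it with fresh foil and streak to single colonies. Avoid thawing the plate or peeling the seal, as that's when most cross-contamination happens.

Label plates on the side as well as the lid, and keep a shared sheet of isolate, plate, well, source and colony appearance. Give any strain requested more than twice its own cryovial, and put the masters in another freezer if you can.

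If you can get them by Friday, individually capped tubes in 96-format racks make an even better working set, since each comes out alone.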